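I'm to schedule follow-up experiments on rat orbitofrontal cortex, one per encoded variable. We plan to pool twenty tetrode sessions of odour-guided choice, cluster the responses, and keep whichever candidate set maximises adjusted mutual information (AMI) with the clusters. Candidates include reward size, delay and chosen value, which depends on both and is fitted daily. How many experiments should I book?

My booking assumes that each group the analysis resolves is one thing. Whenever a method can't separate similar things, it counts them once. In DNA cloning, short-read assembly collapses two identical vector copies, so two unrelated inserts can pass for one.

My similar things are chosen value and the quantities it is calculated from. Their clusters may lie close together, and daily changes in preference probably smear them further. The AMI maximum tends to undercount in pooled macaque recordings. For rats that is only a suspicion, but I could leave a real variable without an experiment.

So I'll decide how many variables there are separately from which fit best. I'll run regressions, adding variables while each explains at least another 5% of responses, and use AMI to rank sets of that size. I'll also simulate known variables with our correlations, noise and daily drift, which should show whether the peak loses any. I'll book from the regression count and treat the peak as conservative.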